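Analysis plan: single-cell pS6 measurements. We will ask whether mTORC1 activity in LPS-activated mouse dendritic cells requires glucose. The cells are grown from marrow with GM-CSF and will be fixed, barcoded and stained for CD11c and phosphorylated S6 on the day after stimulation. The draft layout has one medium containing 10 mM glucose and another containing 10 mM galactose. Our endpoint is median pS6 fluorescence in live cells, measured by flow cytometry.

Add an arm with 0–2 mM glucose and no replacement sugar, and make its contrast with 10 mM glucose the primary analysis. Galactose cannot answer our question, because these cells respire well enough in it to keep the energy sensor AMPK off and mTORC1 on. Their pS6 could therefore stay bright despite a real glucose requirement.

After 8 hours of LPS, wash the cells into test media containing dialysed serum, and fix them about 20 hours later. Compare medians within each culture, using 20 nM rapamycin to define the inhibited signal.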